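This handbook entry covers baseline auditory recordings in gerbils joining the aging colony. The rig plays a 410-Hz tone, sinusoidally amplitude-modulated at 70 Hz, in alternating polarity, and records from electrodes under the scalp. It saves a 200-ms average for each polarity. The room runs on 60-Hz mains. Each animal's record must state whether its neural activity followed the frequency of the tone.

1. List 340, 410 and 480 Hz beforehand. Modulation creates sidebands at carrier ± modulation rate, and a healthy animal may respond detectably only there.
2. Discard 480 Hz, because it is a mains harmonic.
3. Subtract the polarity averages, since adding cancels these components, and compute the unpadded spectrum.
4. Divide each remaining target's power by the mean of 20 nearby bins free of mains and responses, which estimate noise.
5. Accept either ratio above 4.05, which allows for two tests. Enter "not detected" only after both fail.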